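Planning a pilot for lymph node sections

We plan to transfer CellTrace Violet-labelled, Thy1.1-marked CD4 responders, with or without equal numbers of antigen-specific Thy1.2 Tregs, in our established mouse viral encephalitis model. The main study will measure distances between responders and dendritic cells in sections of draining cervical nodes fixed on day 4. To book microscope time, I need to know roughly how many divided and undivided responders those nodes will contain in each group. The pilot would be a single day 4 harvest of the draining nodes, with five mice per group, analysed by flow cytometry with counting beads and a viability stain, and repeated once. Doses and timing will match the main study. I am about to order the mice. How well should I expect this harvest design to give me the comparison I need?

The quantity you need is the number of divided and undivided responders present in the draining nodes on day 4, and your pilot samples exactly that tissue, on that day, at the same doses. That match takes care of most objections to a single harvest.

The main one would be that node counts combine arrival, division, death and exit. Tregs could suppress proliferation while also changing how quickly responders leave for the brain, so similar totals might conceal quite different biology. That would matter if you were using the pilot to measure suppression. For booking a microscope, though, a responder is there to be imaged whatever the reason for its presence, and extra time points or tissues wouldn't improve the estimate.

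Misidentification also looks unlikely. Responders that divide many times may dilute CellTrace Violet to background, but Thy1.1 still separates them from the Tregs and, assuming the usual Thy1.2 recipients, from the host. You only need to tell the bright undivided peak from everything below it, so poorly resolved later generations cost you nothing. The viability stain excludes dead cells, and the beads give absolute numbers, which protects you from being misled by percentages if the groups have differently sized nodes.

Some cells will be lost during dissociation, perhaps especially activated ones clustered with dendritic cells, and beads won't correct for that. Each section also samples only a small, uneven share of the node. I would expect these effects to make your conversion to cells per section approximate, but still good enough for scheduling. Five mice per group, repeated once, gives you ten per group and some sense of the variation between infections. A small group difference might stay unresolved, but one large enough to change your booking should show. If undivided cells turn out to be scarce, that tells you they will set the imaging time.

I'm fairly confident this will give you the comparison you need, so go ahead and order the mice.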